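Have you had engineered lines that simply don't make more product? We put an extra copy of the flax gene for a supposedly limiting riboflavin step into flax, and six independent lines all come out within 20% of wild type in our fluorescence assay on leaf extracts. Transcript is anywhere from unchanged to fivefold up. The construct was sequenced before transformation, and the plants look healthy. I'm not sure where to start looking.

Flat product levels are a common result of adding a single gene. My best bet is that this step doesn't limit flavin accumulation on its own, but I'd check the assay first because that's quickest.

Most leaf flavin is FAD and FMN, FAD fluoresces weakly, and crude extracts contain other fluorescent compounds and quenchers, so a real rise can be hidden. Take your two highest expressers and wild type, and spike a portion of each with enough riboflavin to double the expected content before extraction. Read at about 450 nm excitation and 525 nm emission, before and after adding fresh dithionite, which removes flavin fluorescence and reveals the background. If recovery is below about 80% or background dominates, use C18 HPLC with fluorescence detection to measure the three flavins separately. Work in dim light throughout.

If the assay holds up, ask whether you have more enzyme. Fivefold at best is modest, and the unchanged lines don't test the idea at all. Plot flavin against transcript, and confirm expression with transgene-specific primers. An upward trend would justify screening more lines or using a stronger promoter. Check also that the construct includes the plastid transit peptide and encodes an active paralogue, which sequencing alone won't establish. If this is RIBA, for example, only one of the three Arabidopsis versions retains both activities. An activity assay or western blot will show whether the enzyme has increased.

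If it has, either another step now limits or the surplus is being degraded. Transient expression in Nicotiana benthamiana is the quickest way to explore that. Compare empty vector, your gene, and your gene with downstream enzymes such as the deaminase, reductase, lumazine synthase and riboflavin synthase, sampling after four or five days. A plastid-targeted bacterial version is a good fallback, as it may escape plant regulation.

Before dropping any lines, measure developing and mature seed against null segregants if your promoter is active there, because leaves may regulate flavins quite differently.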